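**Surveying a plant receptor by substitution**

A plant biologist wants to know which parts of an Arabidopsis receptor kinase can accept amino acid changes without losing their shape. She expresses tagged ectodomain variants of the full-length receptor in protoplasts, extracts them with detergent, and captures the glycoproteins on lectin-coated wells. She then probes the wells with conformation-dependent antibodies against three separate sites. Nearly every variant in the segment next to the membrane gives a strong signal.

These signals describe the extracted receptor. Solubilization and lectin capture may alter epitope exposure or select a subset of molecules, so a segment that looks tolerant in lysates can yield many times more apparently misfolded variants in cells. A claim of tolerance therefore requires testing membrane-associated protein.

Stain fixed, permeabilized protoplasts with the same antibodies and analyze them by flow cytometry. Above all, include the variants that passed, since any missed defects lie among them.

Titrate both assays into the linear range using wild type, and calculate percent binding as 100 × (variant − mock)/(wild type − mock). Set aside variants whose tag signal is below about 40% of wild type. In each assay, flag possible global misfolding when every conformational antibody falls below 50%. Using replicates, classify variants as retained in both, impaired in both, or format-dependent, and look for clusters along the protein. Check disagreements against surface delivery.

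Evidence for large discrepancies is narrow, and many regions agree across formats. Only the paired measurement shows how this segment behaves.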